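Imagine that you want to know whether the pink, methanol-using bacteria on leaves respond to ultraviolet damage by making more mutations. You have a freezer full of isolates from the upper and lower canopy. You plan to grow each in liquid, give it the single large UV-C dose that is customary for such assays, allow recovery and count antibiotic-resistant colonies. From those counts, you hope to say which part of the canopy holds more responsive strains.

The mutants you count come only from cells that survive and regrow, and a larger dose need not give a larger response. In growing Pseudomonas fluorescens and P. putida, mutagenesis that is obvious at 5 J/m² shrinks or vanishes at 100 J/m². Killing may leave too few mutants to find, or badly damaged survivors may make fewer mutations. Tolerant control strains go on responding, so the experiment looks healthy.

Your leaf bacteria might behave the same way, and a small pilot will tell you whether to worry. Pick a few isolates, including some that UV kills easily. Split three independent cultures of each into portions receiving nothing, 5 J/m² and your customary dose. Measure survival at once, and after recovery divide resistant counts by viable counts. Then express each irradiated frequency as a multiple of the untreated one.

If an isolate stays flat while your controls respond, explore other doses, because its best dose could lie elsewhere. If the gentler exposure uncovers responses, use it on every weak or negative isolate before you compare the canopy layers.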